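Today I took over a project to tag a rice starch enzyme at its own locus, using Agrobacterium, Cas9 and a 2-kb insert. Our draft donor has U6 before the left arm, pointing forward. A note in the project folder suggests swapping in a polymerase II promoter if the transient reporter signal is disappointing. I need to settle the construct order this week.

I should move U6 before replacing it. A promoter that is useless on the left can give severalfold more knock-in from the right, even with an insert this long. I will order matched promoterless, left-forward and right-reverse donors, keeping U6 outside the arms. In at least three independent transient experiments, I will divide each signal by the promoterless signal, then advance the best. Settling early for no promoter could mean no stable lines. The evidence on which end wins is thin, so both belong in the order.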